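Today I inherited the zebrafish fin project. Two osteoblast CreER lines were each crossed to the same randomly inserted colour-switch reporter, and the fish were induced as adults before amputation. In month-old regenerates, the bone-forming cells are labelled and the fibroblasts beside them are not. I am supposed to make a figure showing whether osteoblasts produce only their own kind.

A descendant shows up only if its reporter both recombines and stays expressed. In postnatal mouse nose, CAG-CAT-EGFP can mark neighbours yet skip receptor neurons with P0-Cre or Wnt1-Cre, while P0-Cre with ROSA26-lacZ marks a subset. Reports are mixed, so I must test our fish directly. Two drivers cannot expose a shared reporter's gaps. I will add a reporter with another locus and promoter, check that germline recombination labels nearly all fibroblasts in month-old regenerates, and confirm adult switching with ubiquitous CreER. Only then will blank fibroblasts count.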